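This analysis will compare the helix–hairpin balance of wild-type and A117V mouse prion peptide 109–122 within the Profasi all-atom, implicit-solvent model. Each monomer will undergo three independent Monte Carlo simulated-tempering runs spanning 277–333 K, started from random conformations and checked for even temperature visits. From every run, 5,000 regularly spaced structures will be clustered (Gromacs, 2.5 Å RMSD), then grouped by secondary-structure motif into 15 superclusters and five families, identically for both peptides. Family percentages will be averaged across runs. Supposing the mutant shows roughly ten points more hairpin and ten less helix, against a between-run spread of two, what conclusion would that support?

Such a result would support the conclusion that, within Profasi, A117V shifts the monomer from helix towards hairpin. Ten points is about five times the between-run spread, and independent random starts make trapping an unlikely explanation. The 2.5 Å cutoff and merging rules could misplace some borderline structures, but both peptides are sorted identically, and helices and hairpins have very different backbone geometry and hydrogen bonding. Such errors could nudge the absolute percentages, but are very unlikely to create a reciprocal shift this large. The direction also makes physical sense, since alanine favours helix and β-branched valine favours strand. We would therefore report increased hairpin propensity in the simulated mutant.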